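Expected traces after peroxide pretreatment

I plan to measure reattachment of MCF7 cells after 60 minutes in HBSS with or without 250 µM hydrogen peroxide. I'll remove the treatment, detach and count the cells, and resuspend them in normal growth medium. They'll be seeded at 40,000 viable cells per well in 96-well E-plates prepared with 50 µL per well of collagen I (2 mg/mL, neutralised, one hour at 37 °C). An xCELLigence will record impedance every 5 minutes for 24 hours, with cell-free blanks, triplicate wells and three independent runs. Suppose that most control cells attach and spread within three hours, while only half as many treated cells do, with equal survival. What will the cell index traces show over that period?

Follow one of your cells through the experiment. It spends an hour in HBSS, with or without peroxide, and is then detached, counted and returned to growth medium. It may begin recovering during that handling, but you have stipulated that the attachment difference persists, so recovery does not remove the effect here.

The cell then settles onto whatever covers the well bottom. Collagen I at 2 mg/mL, neutralised and warmed for an hour, forms a gel. Spread over roughly 0.2 to 0.3 square centimetres, 50 µL makes a layer roughly 2 mm deep. The cell lands on top, engages its integrins and spreads, about a hundred cell diameters above the electrodes. MCF7 cells are poorly invasive and will not cross that distance in three hours, or even 24.

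That matters because cell index rises when insulating membranes lie very close to the electrodes, typically well within a micrometre, and obstruct current leaving them. The gel is mostly conducting medium, so current passes through it almost regardless of what the cells above are doing. Being an indirect readout is not itself the problem, since impedance follows attachment well on a thin protein coating. Here, though, almost none of your cells reach the sensing surface.

I expect both control and treated traces to stay near zero and resemble the cell-free gel blanks, over the first three hours and probably the whole run. You may see shared drift as temperature and medium equilibrate, but the real twofold difference will be missed. Use a thin adsorbed coating instead, for example roughly 10 to 50 µg/mL collagen in dilute acid, then aspirate, rinse and take the background in medium. Controls should then rise faster and higher, though not necessarily by exactly twofold. If attachment to a gel is what you need, use imaging or a wash-and-count assay.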